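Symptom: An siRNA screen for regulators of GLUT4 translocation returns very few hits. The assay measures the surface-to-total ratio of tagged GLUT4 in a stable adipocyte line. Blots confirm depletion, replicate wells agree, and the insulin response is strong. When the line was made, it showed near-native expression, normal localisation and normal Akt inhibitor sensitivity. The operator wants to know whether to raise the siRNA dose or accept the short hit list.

Every readout here comes from the added GLUT4, and none of the line's checks tested whether it responds to knockdowns as native GLUT4 does. A normal-looking reporter can miss most of those effects, so test this before changing the dose.

1. Transfect differentiated parental and reporter cells side by side with siRNAs against about ten regulators, including Rab10, Stx16, Trarg1, Stx6 and Vps45. Verify comparable depletion. Do not depend on Akt1/2, whose knockdown can be silent, or Tbc1d4, whose knockdown can unexpectedly reduce stimulated surface GLUT4.
2. Apply zero, 0.5–1 nM and 100 nM insulin for 20 minutes in bicarbonate-buffered medium. HEPES alone weakens sensitivity and reproducibility.
3. Stain parental cells live, cold and glucose-free with an extracellular GLUT4 antibody, then fix. LM048 suits mouse adipocytes, but it is conformation-sensitive and binds nonspecifically after permeabilisation. Look for a roughly fivefold insulin response and reduced staining after GLUT4 knockdown.
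4. Stain the surface tag in reporter cells and surface transferrin receptor (TfR) in both lines. Examine total GLUT4 separately, since protein loss can cancel out of a ratio.
5. Calculate response = knockdown signal / non-targeting signal for every line, cargo and dose. Across knockdowns, fit reporter-line response = intercept + slope × parental response.
6. Keep the reporter if its slope approaches one and replicate noise explains the scatter. A flat GLUT4 slope with a TfR slope near one indicates a reporter fault, and rescaling cannot repair such poor agreement. Two flat slopes call for checking transfection and noise.
7. Retest important negatives on endogenous GLUT4 in parental cells. If no antibody works, use plasma membrane fractionation supported by glucose uptake. Meanwhile, describe them only as leaving the reporter unaffected.

Direct evidence is limited to one construct in one model, and it does not separate the roles of extra GLUT4, tags, promoter and normalisation. Not every knockdown is blunted, and the line may still serve for acute inhibitor work.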